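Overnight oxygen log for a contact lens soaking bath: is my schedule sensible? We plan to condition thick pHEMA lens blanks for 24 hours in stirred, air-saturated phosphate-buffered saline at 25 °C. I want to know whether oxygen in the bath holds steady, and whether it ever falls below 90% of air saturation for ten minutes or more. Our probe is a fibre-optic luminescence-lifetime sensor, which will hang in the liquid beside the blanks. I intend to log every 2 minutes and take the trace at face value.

Best answer: Yes, that schedule suits your question and your probe.

There is a similar setup in which it would mislead you. When platinum microelectrodes coated with thick pHEMA hydrogel are pulsed every 2 minutes in air-saturated buffer, their signal grows by roughly two thirds in a day, which looks like rising oxygen. People following slow trends with those sensors should read hourly. The repeated pulses may activate the platinum, or reactive intermediates from oxygen reduction may alter the coating.

Your probe, however, works by light. It measures how much oxygen shortens the glow of a dye. There is no platinum electrode receiving voltage pulses and no electrode reducing oxygen beneath a gel, so neither process has anywhere to happen. The pHEMA in your bath is simply the material being soaked.

Run it in the ordinary way:

1. Bring the bath to 25 °C, with stirring and aeration at the settings you will use for conditioning.
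2. Do the probe's normal calibration, and enter the temperature, pressure and salinity settings that the meter asks for.
3. Add the blanks and clamp the probe with its tip submerged beside them.
4. Once the reading has settled, start logging in percent air saturation every 2 minutes. Over 24 hours you will collect about 720 points.
5. Plot oxygen against time, and compare the mean of the first hour with that of the last to describe the overall change.
6. Mark every stretch below 90%, and note its start, duration and lowest value.

A ten-minute dip will span about five readings on this schedule, whereas an hourly log would usually miss it altogether. Keep the 2-minute interval and report the trace as the oxygen level in your bath.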